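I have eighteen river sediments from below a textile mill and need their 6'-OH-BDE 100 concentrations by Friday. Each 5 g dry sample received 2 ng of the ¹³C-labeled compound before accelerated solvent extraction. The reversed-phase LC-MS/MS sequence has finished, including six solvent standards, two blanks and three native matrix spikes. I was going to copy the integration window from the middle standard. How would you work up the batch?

That window could cut off part of your analyte. Extraction enhances conversion of both native compound and label into an unidentified OH-pentaBDE eluting just before the parent. Omitting it depresses recovery and can make weak samples look clean.

1. Compare a matrix spike with your middle standard to learn how far ahead the product runs.
2. Widen the window to hold both peaks, anchoring it on each injection's labeled signals because sediment shifts them.
3. Check both native positions, requiring coelution with the label and the confirmation transition. Mark product-only detections.
4. Across the whole sequence, use R = (native parent area + native product area)/(labeled parent area + labeled product area).
5. Fit your six standards to R = a × (native/labeled concentration ratio) + b. Each sediment then contains 0.4 × (R − b)/a ng/g.

Equal response of parent and product is unverified. Compare the product's share between channels, as disagreement suggests unequal conversion, an impure standard or a coeluting isomer. Include recoveries from summed areas in Friday's report, since results may reach only a little over half the true value.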